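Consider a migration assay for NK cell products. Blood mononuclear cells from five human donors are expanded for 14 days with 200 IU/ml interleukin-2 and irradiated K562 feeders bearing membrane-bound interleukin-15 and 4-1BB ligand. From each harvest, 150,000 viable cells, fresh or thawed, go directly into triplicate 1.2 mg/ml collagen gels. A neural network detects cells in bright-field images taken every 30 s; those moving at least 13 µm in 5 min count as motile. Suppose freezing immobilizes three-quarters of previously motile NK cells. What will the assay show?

The final number is the fraction of detected cells that move, so it depends on which cells reach the gel. The starting blood cells are mostly T cells, with NK cells in the minority. Feeders bearing interleukin-15 and 4-1BB ligand strongly favour NK growth, however, and by day 14 NK cells usually dominate, at roughly 70 to 90% or more depending on the donor. The irradiated feeders cannot keep dividing and are largely killed, while few B cells or monocytes remain in the harvest.

Residual T cells do pass into the gel, and bright-field imaging will not reliably distinguish them from NK cells. To supply most of the movement in a product that is 85% NK cells, though, they would need to be motile nearly six times as often, which is unlikely beside activated NK cells. If both types were equally motile and the T cells entirely escaped freezing damage, thawed motility would be 0.85 × 0.25 + 0.15, or about 36% of fresh, instead of 25%. Any injury to the T cells would narrow that gap. Contamination can therefore soften the decline, but would conceal it only in an unusually poor expansion.

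At thawing, some cells are lost and others carry over dead. Loading 150,000 viable cells compensates for the loss, although dead cells mistaken for stationary live ones would enlarge the denominator. At an illustrative 80% viability, counting all of them would shift the ratio only from 25% to 20%. In the gel, the threshold corresponds to 2.6 µm/min, or roughly one cell diameter in five minutes, which migrating NK cells can readily reach and cells wobbling in place generally cannot.

The assay should show a large fall in motile fraction after thawing, to roughly a quarter of the paired fresh value, or somewhat more in products with more T cells. A fresh value of 40%, for example, would become about 10 to 15%.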